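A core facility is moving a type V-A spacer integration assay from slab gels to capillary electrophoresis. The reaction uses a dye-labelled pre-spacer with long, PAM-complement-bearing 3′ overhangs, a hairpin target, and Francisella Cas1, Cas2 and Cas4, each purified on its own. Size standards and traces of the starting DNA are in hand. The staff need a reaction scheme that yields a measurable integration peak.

The peak requires trimming followed by joining, so product equals input × fraction usefully trimmed × fraction subsequently joined. Separately purified Cas1 can block Cas4, driving the first fraction towards zero in a combined mix, whichever detector follows.

Trimming must therefore precede Cas1. Incubate the pre-spacer with about 5 µM Cas4 and reductant in magnesium buffer for 30 minutes at 18 °C, confirming that shortened DNA persists. Then supply Cas1, Cas2 and target at 30 °C. Support for this is qualitative and gel-based, so compare traces from both orders.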